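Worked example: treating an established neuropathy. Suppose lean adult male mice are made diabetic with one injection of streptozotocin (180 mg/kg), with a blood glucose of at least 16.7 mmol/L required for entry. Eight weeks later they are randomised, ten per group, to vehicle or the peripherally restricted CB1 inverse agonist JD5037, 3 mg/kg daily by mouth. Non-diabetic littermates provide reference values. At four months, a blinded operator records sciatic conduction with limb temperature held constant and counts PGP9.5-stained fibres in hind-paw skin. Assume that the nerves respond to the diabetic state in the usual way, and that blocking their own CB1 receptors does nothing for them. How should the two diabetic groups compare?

If the nerves' own CB1 receptors don't matter, I need some indirect route for the drug to separate the groups. The one I think of first is blood glucose. JD5037 acts throughout the periphery and improves glucose handling in obese mice, so could it simply make the diabetes milder?

That benefit comes largely from reduced food intake, fat loss and better sensitivity to insulin and leptin. These mice are lean, and 180 mg/kg of streptozotocin destroys most of their beta cells, leaving very little insulin to become more sensitive to. Protecting the islets from the initial injury isn't an option either, because dosing starts eight weeks later. To change the nerve outcomes, I would need a large, sustained fall in glucose, roughly from the mid-twenties towards the low teens in mmol/L. I expect little or no fall here, and glucose records during treatment or a terminal HbA1c would confirm that.

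I also wonder about CB1 blockade in blood vessels or immune cells helping the nerve. That is possible, but it would have to preserve conduction or skin innervation against continuing severe hyperglycaemia and insulin deficiency, after damage has already begun. Nothing given suggests an effect that large. Changes in body warmth could alter conduction too, but holding limb temperature constant removes that route.

I therefore expect the vehicle and JD5037 groups to be essentially alike at four months. Both should remain markedly hyperglycaemic, with slower sciatic conduction and fewer PGP9.5-positive fibres in hind-paw skin than their non-diabetic littermates, and the drug should produce no meaningful rescue of either measure.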